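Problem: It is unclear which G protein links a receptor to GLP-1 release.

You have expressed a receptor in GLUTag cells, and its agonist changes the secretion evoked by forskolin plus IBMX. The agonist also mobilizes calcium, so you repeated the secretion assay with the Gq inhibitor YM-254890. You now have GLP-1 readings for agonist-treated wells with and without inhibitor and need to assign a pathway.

Likely cause: YM-254890 (YM) lowers forskolin/IBMX-evoked secretion even in cells lacking your receptor. This can conceal relief of inhibition or make stimulation appear Gq-dependent. Dilution will not cure it, since suppression is strong at 3 µM and persists at 100 nM. The mechanism is unknown, and forskolin alone is also suspect.

Remedy:

1. Change the stimulus, which matters most. Use 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. It activates protein kinase C downstream of Gq, giving roughly fourfold stimulation that YM does not detectably reduce.
2. Find the lowest YM concentration that almost fully blocks agonist-evoked calcium flux. Begin near 100 nM with 15–30 minutes of pretreatment, and verify that calcium responses to 15 mM KCl survive.
3. Run basal, PMA and PMA-plus-agonist wells, each with vehicle or YM, in receptor-expressing and control cells. Proceed only if YM leaves the PMA response intact.
4. Make sure the receptor's effect remains visible. Under PMA, agonist-driven inhibition may be modest and constitutive inhibition may vanish. If necessary, pilot 50 mM KCl, which is largely spared but less well tested. Findings obtainable only with forskolin/IBMX are provisional and need genetic confirmation.
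5. Within each pretreatment, calculate effect = 100 × (stimulus plus agonist / stimulus alone − 1). Compare across independent experiments. Shrinkage with YM supports Gq involvement, while no change despite verified blockade argues against it. Inspect raw values too, since ratios cannot fully repair heavy suppression.
6. Test Gi/o alongside, using 100 ng/mL pertussis toxin overnight and 1 µM somatostatin as the positive control. Forskolin/IBMX is acceptable in this arm. Measure secretion itself, because calcium and cAMP can rise while release falls.

This advice rests on one cell line and one Gq inhibitor. In any other system, first try each candidate stimulus with and without inhibitor.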